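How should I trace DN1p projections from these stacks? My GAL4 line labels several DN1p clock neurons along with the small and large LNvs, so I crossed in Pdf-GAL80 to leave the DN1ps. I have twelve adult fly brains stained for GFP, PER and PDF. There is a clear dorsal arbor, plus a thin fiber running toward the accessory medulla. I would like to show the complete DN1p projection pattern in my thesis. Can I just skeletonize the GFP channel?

Keep both LNv groups as candidate sources until you see that their somata lack GFP. GAL80 can silence one group and fail in another even though both express Pdf, so skeletonizing everything could give DN1ps their neighbors' fibers. Your thin fiber might be the s-LNv tract.

Check the PDF-positive somata in every brain. Where they are green, trace their known arbors first, assign the remainder provisionally to DN1ps, and leave inseparable overlaps unassigned. Then confirm the branches and endpoints with an independent, narrower DN1p driver, checking its labeled cells too.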